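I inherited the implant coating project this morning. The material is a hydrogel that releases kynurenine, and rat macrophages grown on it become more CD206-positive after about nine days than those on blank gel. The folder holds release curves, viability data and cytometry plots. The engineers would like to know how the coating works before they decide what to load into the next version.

Most people would begin with an antagonist of the aryl hydrocarbon receptor, kynurenine's familiar target. That receptor may contribute, but blocking it cannot tell me which molecule to load. Over nine days, macrophages can convert kynurenine to quinolinate, which is my leading suspect.

So I will run blank gel, kynurenine gel and blank gel plus quinolinate at matched exposure, each with or without the kynurenine 3-monooxygenase inhibitor UPF648. I will stain early and late, and use mass spectrometry on cells and medium to verify that the inhibitor lowers quinolinate production. If conversion matters, quinolinate should act sooner and bypass the inhibitor, while the kynurenine gel should lose its effect. A gel that still works under a verified block points toward direct signaling or a different product.

Only after a successful bypass will I use antagonists and knockdown to test the proposed chain of NMDA receptor activation, Foxo1 loss and increased PPARγ activity. It comes largely from mouse work, so I cannot assume that it, or its timing, holds in rats.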